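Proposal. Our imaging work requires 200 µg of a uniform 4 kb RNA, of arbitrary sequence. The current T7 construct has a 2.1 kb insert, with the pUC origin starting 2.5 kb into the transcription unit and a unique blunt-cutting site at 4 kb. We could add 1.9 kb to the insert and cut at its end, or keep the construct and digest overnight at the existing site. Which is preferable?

Review. The second option treats the plasmid's own apparatus as neutral filler. DNA that serves one function can have a second by accident, and because this is a property of the sequence, careful preparation won't remove it.

The filler in question includes the pUC origin, at which T7 polymerase can stop, probably because it meets something like a terminator. The exact site is unknown, and the effect may depend on orientation, but be prepared for about half of the molecules to end near 2.5 to 3.1 kb, however thorough the digest. In images, these might be mistaken for a compact fold.

The first option is worth the cloning, since it moves the origin to 4.4 kb, beyond the end of the RNA. Verify that the added fragment brings no second T7 promoter, and screen for new stops with a small DNase-treated reaction on a denaturing gel. Only if cloning proves impossible would I transcribe the backbone, scaling up and gel-purifying the 4 kb species.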